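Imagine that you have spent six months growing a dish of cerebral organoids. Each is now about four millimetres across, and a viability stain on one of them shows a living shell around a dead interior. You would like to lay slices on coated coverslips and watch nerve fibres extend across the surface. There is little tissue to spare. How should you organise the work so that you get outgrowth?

Many of you will suggest slicing early, letting oxygen in, and giving the tissue a restful week afloat. Unfortunately, you may get handsome slices that never stick. Perhaps the cut face heals over, although that idea is untested.

So write this down: cut and plate on the same day, with one to three hours of recovery between them.

What about the dead interior? Accept it. It generally falls out at the blade or over the next few days, and the doughnut that remains can attach and sprout.

Have your glass waiting, treated overnight with poly-D-lysine and then for an hour at 37°C with laminin plus collagen IV. Set the organoids in three percent low-melt agarose and take sections of 200 to 250 micrometres in ice-cold buffered saline. After their short spell in the incubator, transfer them with a wide-bore tip and add medium gently. Look for fibres in about four days, and stain them, since some will belong to astrocytes.

We have only qualitative evidence here, with no exact deadline. If you ever need to wait, split a batch and see whether held slices stick as well as fresh ones.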